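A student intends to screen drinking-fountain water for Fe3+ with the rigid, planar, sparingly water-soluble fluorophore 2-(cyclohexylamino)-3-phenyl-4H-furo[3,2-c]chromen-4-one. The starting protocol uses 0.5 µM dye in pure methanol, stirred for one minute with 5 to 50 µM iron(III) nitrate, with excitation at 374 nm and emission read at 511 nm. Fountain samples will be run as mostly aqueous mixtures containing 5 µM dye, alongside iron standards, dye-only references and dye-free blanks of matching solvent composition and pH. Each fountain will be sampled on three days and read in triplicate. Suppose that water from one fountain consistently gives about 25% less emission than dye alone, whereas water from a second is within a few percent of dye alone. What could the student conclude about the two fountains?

Water could weaken the dye's fluorescence, but the references share the same solvent and pH, so this cannot explain a difference between them and the samples. A repeatable 25% drop, alongside a second sample within a few percent of its reference, also indicates that enough signal remains to measure quenching.

The first fountain therefore contains a quencher, consistent with Fe3+, and is a positive screen. Its apparent concentration should be read from the matched aqueous standards, with an iron-specific assay confirming identity. The second fountain has no Fe3+ detectable by this method, meaning that any available Fe3+ is below the detection limit set by those standards.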